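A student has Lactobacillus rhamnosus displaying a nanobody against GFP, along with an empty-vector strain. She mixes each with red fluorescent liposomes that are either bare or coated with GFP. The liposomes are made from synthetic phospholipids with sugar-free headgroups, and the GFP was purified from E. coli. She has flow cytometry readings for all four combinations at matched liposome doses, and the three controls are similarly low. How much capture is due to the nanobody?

The measured signal is roughly capture plus background, so subtraction works when the control shares the sample's background. That can fail with particles budded from mammalian cells: those lacking the target can stick more, probably through producer-cell glycoproteins binding bacterial lectins, and a competing sugar is then useful.

These liposomes carry no glycans, so that route is absent, and the controls agree. Subtract as usual. With GFP-coated liposomes, capture equals the percentage of positive display cells minus the percentage of positive empty-vector cells. Report all four values. No sugar is needed.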